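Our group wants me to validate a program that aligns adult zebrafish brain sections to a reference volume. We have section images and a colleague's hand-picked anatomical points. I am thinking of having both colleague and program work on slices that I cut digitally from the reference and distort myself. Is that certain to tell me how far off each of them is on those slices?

Yes, because saving every distortion gives me the true position of every point.

Without that truth, I have only their disagreement, the target registration error (TRE), and might blame the program for my colleague's misses. Clicking everything twice would leave any steady bias hidden. An expert can be several times further off than an accurate algorithm on hindbrain slices simulated from a mouse atlas. For zebrafish, that imbalance is a risk I need to check.

I'll cut oblique slices at our spacing, rotate and shift them slightly, borrow warps from real registrations and alter the contrast. My colleague will mark 20 scattered landmarks without seeing the transforms, and the program will register the same slices. I'll then tabulate three distances: mark to truth, program to truth, and program to mark.

None of these gives the program's error on actual fish sections, for which its simulated score is probably flattering. I'll run the test, have the same points marked in our fish, and present the real TRE separately as combined annotator and algorithm error.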